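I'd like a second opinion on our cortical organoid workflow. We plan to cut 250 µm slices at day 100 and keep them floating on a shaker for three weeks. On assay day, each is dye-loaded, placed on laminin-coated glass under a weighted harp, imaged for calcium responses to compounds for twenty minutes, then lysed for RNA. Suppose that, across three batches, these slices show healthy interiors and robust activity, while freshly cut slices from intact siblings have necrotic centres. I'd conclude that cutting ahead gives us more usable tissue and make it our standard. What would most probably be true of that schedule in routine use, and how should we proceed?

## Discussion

The usual expectation is that slicing relieves the diffusion limit. An intact organoid at day 100 is generally too thick for oxygen to reach its centre, whereas no cell in a 250 µm slice starts more than 125 µm from the medium. Three weeks also allows debris to clear and severed processes to regrow.

For cutting ahead to yield less usable tissue, something would have to go wrong between the shaker and the readout. The most plausible route is that floating slices heal over, curl and thicken, leaving rounded pieces that attach poorly to laminin and drift when compounds are added. That would matter if the assay depended on adhesion or outgrowth. Here a weighted harp holds the tissue, and the recording lasts only twenty minutes. Thickening could also restore a hypoxic core, but the healthy interiors were seen after the full three weeks. Likewise, a healed surface could hinder dye entry, but robust activity in three batches indicates that enough cells load.

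A subtler possibility is that cutting changes the biology, through reactive glia or rewired connections. Some of that is likely, so these slices should not be treated as identical to intact organoids. However, compound and vehicle groups will share that history, and the alternative tissue carries both fresh injury and necrosis, which would disturb calcium signals and RNA at least as much. Because each slice is lysed immediately, there is also no need for it to survive handling or remain attached afterwards.

The schedule will most probably keep providing more usable tissue in routine use, with some rounding that the harp should accommodate. The comparison tests the preparation at the age it will be used, so confidence is fairly high. Go ahead and adopt cutting at day 100 as the standard.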